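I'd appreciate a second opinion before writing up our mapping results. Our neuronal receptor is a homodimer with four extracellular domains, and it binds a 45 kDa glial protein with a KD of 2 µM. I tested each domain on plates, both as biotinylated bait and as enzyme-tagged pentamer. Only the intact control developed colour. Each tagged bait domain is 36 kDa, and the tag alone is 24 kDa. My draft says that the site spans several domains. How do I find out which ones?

The usual next move would be a set of domain-swap chimeras, but you could spend months pursuing a composite site that doesn't exist. One of your four domains may bind perfectly well when immobilised for surface plasmon resonance (SPR). Crowding on the chip might let fragments pair again, or the absence of washes might help. Neither explanation is established, and nobody knows how often this happens, so measure all four.

On streptavidin, capture 150 response units of tag and 150 × 36 / 24 = 225 units of each domain. Include an equimolar intact ectodomain surface. Gel-filter the glial protein immediately beforehand and inject the monomer at 0.2 to 20 µM, using 20 µl/min. Subtract the reference and fit the plateaus against concentration C with R = Rmax × C / (KD + C). Check that duplicates superimpose, and repeat with fresh preparations.

A domain that binds specifically and saturably with near-intact affinity holds the main site, although dimerisation could still matter. If none binds, examine folding and oligomeric state, then build adjacent pairs and forced dimers. For now, your draft should say only that binding was not detected on plates.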